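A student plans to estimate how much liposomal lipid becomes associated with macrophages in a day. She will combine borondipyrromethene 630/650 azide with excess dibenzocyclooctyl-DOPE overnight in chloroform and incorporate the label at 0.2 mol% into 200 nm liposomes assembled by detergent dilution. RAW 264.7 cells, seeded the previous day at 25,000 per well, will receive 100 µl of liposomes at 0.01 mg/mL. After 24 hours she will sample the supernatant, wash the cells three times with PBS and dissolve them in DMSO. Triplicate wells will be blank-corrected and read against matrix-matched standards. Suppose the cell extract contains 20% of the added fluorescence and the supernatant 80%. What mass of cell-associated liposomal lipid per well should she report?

Each well receives 100 µl at 0.01 mg/mL, which is 1 µg of lipid. If fluorescence follows the lipid, 20% in the cell extract corresponds to 0.2 µg.

That conversion would fail if much of the dye had remained uncoupled, since a hydrophobic free dye could enter cells independently of liposomes. To account for most of this signal, however, something approaching a fifth of all the dye would have to be unreacted, even if the cells captured every free molecule. Strain-promoted azide–alkyne coupling is efficient, needs no catalyst and here has the lipid partner in excess. At typical millimolar labelling concentrations, its half-time is roughly minutes to a couple of hours, so an overnight reaction should leave very little free dye. The leftover reagent is nonfluorescent DBCO-lipid, which adds no signal. Incomplete coupling is therefore unlikely to change the estimate appreciably.

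The matrix-matched standards account for the dye's different brightness in DMSO and medium, and the two fractions sum to the input, indicating no substantial loss. The direct calculation holds, and she should report about 0.2 µg (200 ng) of cell-associated liposomal lipid per well after 24 hours, with the variation across her triplicates. This includes both internalised lipid and lipid still bound to the cell surface after washing.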